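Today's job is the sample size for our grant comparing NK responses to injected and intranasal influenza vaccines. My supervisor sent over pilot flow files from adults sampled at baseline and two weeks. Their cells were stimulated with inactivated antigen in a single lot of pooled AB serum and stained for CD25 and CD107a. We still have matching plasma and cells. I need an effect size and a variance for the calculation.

I should remeasure before calculating anything. The pool's influenza IgG already supports both markers, so their tiny changes could inflate enrollment.

For antibody effects, I'll compare CD107a on identical baseline cells given pre- versus post-vaccination plasma, separately by vaccine. For cellular effects, I'll compare background-subtracted IFN-γ between visits in intact and protein G-depleted portions of one serum lot, stratified by cytomegalovirus status. Those paired differences will supply my means and variances.

Other groups' findings conflict, so I'll check which way plasma moves CD107a, and whether depletion spares IFN-γ, before committing to numbers.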